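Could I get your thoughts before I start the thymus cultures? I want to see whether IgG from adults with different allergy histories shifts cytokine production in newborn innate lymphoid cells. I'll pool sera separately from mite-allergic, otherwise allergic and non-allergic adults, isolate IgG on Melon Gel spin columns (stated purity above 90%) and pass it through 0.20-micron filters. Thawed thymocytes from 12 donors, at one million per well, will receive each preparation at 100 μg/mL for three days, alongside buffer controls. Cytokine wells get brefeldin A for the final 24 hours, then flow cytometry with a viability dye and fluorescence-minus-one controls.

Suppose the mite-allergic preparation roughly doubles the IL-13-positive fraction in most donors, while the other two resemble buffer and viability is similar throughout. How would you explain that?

I picture a thymic innate lymphoid cell waking from the thaw among dying neighbours, then spending two days in roughly a hundredth of the serum concentration of IgG. Antibody could bind it directly or engage nearby myeloid cells that signal to it. On day three, brefeldin blocks secretion, so new messages from neighbours fade while its own IL-13 accumulates. That long block is stressful and might select for hardy cells, but every well gets it, and similar viability argues against selective death producing a doubling.

Could the cell be responding to IgE instead? Melon Gel works by retaining other serum proteins, so some carryover is possible. However, allergic serum holds roughly 0.1 to 1 μg/mL IgE against 10 mg/mL IgG. Even complete carryover would give only about 1 to 10 ng/mL in the well. No allergen is added to crosslink it, few thymic cells carry its high-affinity receptor, and the other allergic pool, probably also rich in IgE, does nothing. I find that explanation unlikely.

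The cell also meets just one preparation per group, so an unusual serum donor or stray endotoxin could affect all twelve cultures. The two inactive preparations argue against contamination from the shared procedure, although they cannot show that this pool is typical.

My likeliest explanation is that IgG in the mite-allergic pool, through its specificities or Fc properties, favours IL-13 production in these cells, directly or through their neighbours. I would confirm that protein G depletion removes the activity, and test an independent pool before attributing it to mite allergy generally.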